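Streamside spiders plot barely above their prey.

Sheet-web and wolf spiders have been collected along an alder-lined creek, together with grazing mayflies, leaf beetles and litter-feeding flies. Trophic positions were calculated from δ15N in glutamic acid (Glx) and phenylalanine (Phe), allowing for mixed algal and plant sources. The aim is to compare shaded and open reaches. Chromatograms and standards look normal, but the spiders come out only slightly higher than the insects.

The likely cause is an equation that assigns 7.6‰ of Glx−Phe enrichment to every link. Spiders appear to produce nearer 1.9‰, so about three quarters of their own level goes missing.

To fix this, recalculate only the spiders:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

β_mix = 3.4f − 8.4(1 − f)

Obtain f, the algal proportion of protein, independently for each spider, ideally from essential amino acid δ13C. Assign litter-derived protein to the plant share. With f unchanged, every spider rises by about 0.75 and should land roughly a level above its diet-weighted prey. Do not simply divide by 1.9, which would exaggerate the insect links.

If a mismatch persists, revisit f and consider whether spiders are eating spiders, which this formula undercounts. The constant itself is also weakly constrained (SD 1.39‰), especially for web builders. Assess it within one energy channel by finding how far spider Glx−Phe exceeds that of the lowest prey. This noisy upper bound should be well under 7.6‰.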